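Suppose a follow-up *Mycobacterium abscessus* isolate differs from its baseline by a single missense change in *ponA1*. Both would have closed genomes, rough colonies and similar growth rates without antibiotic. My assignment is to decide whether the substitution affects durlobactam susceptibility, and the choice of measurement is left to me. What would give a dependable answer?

Slower growth could distort an MIC comparison, but these two would grow at similar rates.

Still, calling a variant harmless means trusting that my assay could have displayed its effect. Some phenotypes all but disappear when cells are cultured differently, so I should ask whether even complete loss of the gene would register.

For *ponA1* and durlobactam, it would not register reliably in broth. Complete loss shifts that MIC twofold at most, within ordinary assay variation, although it raises the agar MIC more than sixteenfold in laboratory strains. No cause has been established. My substitution may or may not disable the protein, but broth could lead me to dismiss it either way.

Agar dilution is therefore my measurement. I will bring both isolates and a susceptible reference to an OD600 of 0.05, then spot 15 µL onto drug-free 7H10 and a doubling series from 1 to at least 128 mg/L. After five days at 37 °C, I will read the lowest concentration preventing visible growth. A fourfold or greater rise, confirmed independently, will link the variant to reduced susceptibility, and an unchanged broth MIC will not overrule it.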